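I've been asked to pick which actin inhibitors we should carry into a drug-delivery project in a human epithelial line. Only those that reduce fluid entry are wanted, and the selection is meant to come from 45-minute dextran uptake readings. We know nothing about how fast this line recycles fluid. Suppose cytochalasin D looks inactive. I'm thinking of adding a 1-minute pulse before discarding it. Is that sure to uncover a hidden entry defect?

No, it isn't sure to, because there may be no hidden defect here. The masking I know of is in fast-recycling fly S2R+ cells, where Latrunculin A inhibits both entry and exit. I can't assume the same timing or extent with another line and drug.

I still need the check. A 45-minute reading is what came in minus what went out, so on that alone I could discard an inhibitor that slows both, and the delivery project would start with the wrong list.

For each inhibitor, I'll match the pretreatment to its vehicle and pulse pH-insensitive dextran for 1 and 45 minutes. I'll subtract on-ice background, make sure the short-pulse control signal clears it, and compare the treated-to-control ratios.

Matching ratios will mean that I can trust our usual pulse for that inhibitor. A deficit seen only late will send me to check retention or delayed action. If cytochalasin D shows an early deficit that fades, I'll keep it on the list and chase preloaded cells to see whether efflux is slowed. I won't discard anything on the long reading alone.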